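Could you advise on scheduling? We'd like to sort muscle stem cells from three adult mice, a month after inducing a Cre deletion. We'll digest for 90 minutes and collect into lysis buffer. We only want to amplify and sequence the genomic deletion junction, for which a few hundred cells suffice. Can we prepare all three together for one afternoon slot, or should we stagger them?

Thanks for the details. Batching keeps live cells in processing longer, and their reaction to it can distort any result that depends on their condition. Muscle digestion activates p38 and JNK, so fewer stem cells survive and engraft. For a transplant, we'd build your booking around a 40-minute digestion, with both kinases inhibited from harvest through sorting.

Your cells will be stressed too, and some will die. However, you're reading a DNA junction formed weeks before harvest, and kinase activity that afternoon can't rewrite it. You aren't estimating a proportion that selective death might skew, and an ordinary preparation gives far more cells than you need.

Please book the single slot and prepare all three together, with your usual digestion and buffers.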